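Does your assay ask more of a sample than you do?

A microbiologist wants to know whether a phage reproduces in a bacterium, and looks for clear spots on a plate. Those form only if infection also travels through the agar fast enough. Some phages fail that test while multiplying in broth.

An enzymologist wants to know whether a repaired protease works, and looks for labelling by a standard probe. The enzyme can cut its substrates yet stay unlabelled, possibly because its binding site differs or it digests itself. The mechanisms are unrelated, but both tests add a hurdle and so lose true positives.

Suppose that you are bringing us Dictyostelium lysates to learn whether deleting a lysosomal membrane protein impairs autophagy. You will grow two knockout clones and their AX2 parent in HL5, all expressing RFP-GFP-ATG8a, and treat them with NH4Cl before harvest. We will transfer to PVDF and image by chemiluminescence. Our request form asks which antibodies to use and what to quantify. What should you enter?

Naming a band defines what counts as success, and a band that takes additional chemistry will miss activity that stops short of it. Your counterpart of phage reproduction or substrate cutting is the digestion of ATG8a. If you enter the familiar free GFP, you add the hurdle of parting GFP from RFP. We might then report almost nothing in every lane, hiding any effect of your deletion.

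In Dictyostelium given NH4Cl, the fluorophores can remain linked, so that the autophagy-dependent product is RFP-GFP at about 54 kDa and free GFP is undetectable. Fortunately, the same blot captures it.

Treat with 100 mM NH4Cl twice for two hours each, and include untreated cultures and a known autophagy mutant. Request anti-GFP and anti-RFP across 20–100 kDa. Under quantification, enter the background-subtracted 54 kDa anti-GFP signal divided by the sum of the 54 and 70 kDa signals. Have us add free GFP to both numerator and denominator only if it appears and your controls tie it to autophagy.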